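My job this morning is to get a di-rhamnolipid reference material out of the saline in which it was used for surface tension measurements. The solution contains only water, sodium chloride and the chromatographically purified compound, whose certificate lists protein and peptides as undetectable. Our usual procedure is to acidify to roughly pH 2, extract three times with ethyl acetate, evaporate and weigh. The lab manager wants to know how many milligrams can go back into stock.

Is there any reason to distrust the usual procedure here? I would hesitate with culture supernatant, where material that is probably protein and peptide can gather between the liquids and hold much of the rhamnolipid. In that setting, the pH has to be chosen to keep the layer small, and depleted water is no proof of a good harvest.

This bottle, however, holds purified compound in saline, with no detectable protein or peptide. Nothing has been added that would build such a layer. The acid only has to protonate the rhamnolipid so that it favors ethyl acetate, and roughly pH 2 does that comfortably. Screening several pH values would use up reference material for no benefit.

I will therefore acidify with HCl, do the three extractions and pool the upper layers. After a small brine wash, I will dry them over sodium sulfate, filter into a tared flask and evaporate. Once the flask reaches constant weight under vacuum, I will subtract the tare and give the manager that mass.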